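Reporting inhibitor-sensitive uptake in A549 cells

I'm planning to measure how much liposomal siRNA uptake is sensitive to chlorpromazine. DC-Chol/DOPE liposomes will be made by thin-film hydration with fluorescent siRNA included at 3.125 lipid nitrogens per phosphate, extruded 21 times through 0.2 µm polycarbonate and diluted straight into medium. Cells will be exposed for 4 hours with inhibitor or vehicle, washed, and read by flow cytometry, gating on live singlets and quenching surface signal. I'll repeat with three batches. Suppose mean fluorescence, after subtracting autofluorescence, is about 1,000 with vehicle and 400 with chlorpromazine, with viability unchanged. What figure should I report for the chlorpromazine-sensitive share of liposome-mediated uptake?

The straightforward figure is 60%, from (1,000 − 400)/1,000. With autofluorescence subtracted, surface signal quenched and viability unchanged, that represents a fall in internalised siRNA.

Because the preparation goes onto cells unpurified, you might wonder whether free siRNA contributes to that signal. To shift the figure, it would have to be both plentiful and taken up at a rate approaching that of the packaged material. Neither is likely here. At roughly three lipid nitrogens per phosphate, the cationic lipid is in excess and should bind most of the siRNA. Any that stays free is a large polyanion that enters A549 cells very poorly and is mostly washed away. Even if, for illustration, a tenth were free and entered at a twentieth of the efficiency, it would supply under 1% of the signal and move your result by less than a percentage point.

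The straightforward reading holds. Report that about 60% of liposome-mediated siRNA uptake was chlorpromazine-sensitive over four hours, calculating it for each batch and giving the mean and standard deviation of the three.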